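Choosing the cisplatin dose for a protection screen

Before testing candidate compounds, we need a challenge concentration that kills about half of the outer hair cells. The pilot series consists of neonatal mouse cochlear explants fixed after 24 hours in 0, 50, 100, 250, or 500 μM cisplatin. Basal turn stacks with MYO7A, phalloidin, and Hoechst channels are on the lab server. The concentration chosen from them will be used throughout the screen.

A curve fitted hastily to MYO7A counts treats faded cells as dead and can select the wrong dose.

1. Count bundles or cuticular plates in the phalloidin channel, requiring an intact nucleus underneath. Cisplatin probably blocks protein production, so surviving cells can lack visible MYO7A.
2. Choose the dose from the range where structural loss rises. At 500 μM nearly all hair cells remain, which would distort a sigmoid fit.
3. Confirm with fresh explants rested for 24 hours after exposure. Staining largely recovers by then, so marker and structural counts should converge.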